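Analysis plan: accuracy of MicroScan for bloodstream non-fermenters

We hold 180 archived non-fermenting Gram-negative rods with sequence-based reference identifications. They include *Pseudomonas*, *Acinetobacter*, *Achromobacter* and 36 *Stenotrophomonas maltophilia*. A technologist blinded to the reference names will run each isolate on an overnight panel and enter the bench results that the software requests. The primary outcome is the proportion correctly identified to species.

The oxidase product will be verified before any panels are run. Oxidase readings for *S. maltophilia* can vary by product, and because the entry forms part of the biotype code, a positive can change the species even when every well is correct. Clear-cut controls cannot expose this.

1. We will obtain oxidase products from two manufacturers.
2. We will test both on *Pseudomonas aeruginosa*, *Escherichia coli* and at least ten confirmed *S. maltophilia* from outside the study collection, since one strain could miss the problem. Paired tests will use the same overnight blood agar culture and each product's specified reading time.
3. We will prefer the product that reads *S. maltophilia* as negative while detecting the positive control. A discordant isolate will be kept for checking new lots.
4. If we must use a product that gives unexpected positives, all its positives will be confirmed with the other, which preserves blinding. Repeating with the same product would only repeat its bias.
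5. Both readings will be recorded, and the better-verified product will decide disagreements. The reference name will never determine the entry. Positives on both products will stand, because some strains really are positive.
6. For misidentified non-fermenters, we will check oxidase with the second product before repeating the panel, then recalculate the biotype with the wells unchanged. Recovery of the correct species at 85% probability or higher will point to the oxidase step.
7. We will report products, lots and accuracy before and after retesting, separating oxidase-driven errors from panel errors.

The overall accuracy loss equals the species' share multiplied by its oxidase-driven misidentification rate. With our 20% share, every tenth of these isolates misnamed would cost two percentage points. Evidence for the effect is limited and its cause is unknown, so we will also report our own disagreement rate between products.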